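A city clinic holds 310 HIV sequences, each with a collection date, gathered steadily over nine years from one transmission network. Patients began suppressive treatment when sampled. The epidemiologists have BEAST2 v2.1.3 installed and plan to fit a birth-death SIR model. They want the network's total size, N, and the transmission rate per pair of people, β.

With S susceptible and I infectious people, lineages branch at rate βSI. Initially S ≈ N, so growth constrains βN and opposing errors can hide. For reasons still unknown, BEAST2's defaults can inflate N roughly fivefold and shrink β roughly tenfold.

Later, susceptible depletion shapes the tree, helping separate them. Therefore use approximate Bayesian computation: propose parameters, simulate ten trees, score their resemblance to yours with a tree-shape kernel, and preferentially accept higher-scoring proposals. Keep BEAST2 for removal and sampling rates. Reports elsewhere are mixed, so test both on comparable simulated alignments.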